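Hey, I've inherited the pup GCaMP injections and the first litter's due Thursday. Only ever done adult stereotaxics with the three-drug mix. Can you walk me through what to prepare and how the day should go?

The main change is anaesthesia, so don't scale down the three-drug mix for newborns. If that's medetomidine, midazolam and fentanyl, pups under about 48 hours old can wake well after reversal and die 12 to 24 hours later. I'd use hypothermia, or isoflurane (about 3 to 4% for induction, then 1.5 to 2%) for older pups or longer procedures. Check today what your protocol covers, including analgesia, and ask someone experienced to join you. If only that mix is approved, wait until 48 to 72 hours after the last pup's birth and confirm doses with your vet. The cutoff is approximate and may not hold for the butorphanol version, so try a few pups first and follow them for 24 hours, including overnight.

I'm assuming you want broad expression from ventricular injections, so with hypothermia or isoflurane aim for P0 or P1, once pups have milk spots. Check for births from Tuesday and keep Friday free. Prepare bevelled glass pipettes or a 33 gauge Hamilton, ice, a chilled plate, a heat pad and 0.05% Fast Green. For AAV9-hSyn-GCaMP, about 1 × 10^10 vg per pup is a reasonable start unless your lab has a tested dose. If you can, practise with dye in euthanised pups.

On the day, load the virus first, then take half the litter. Chill one pup at a time on a glove over ice until it ignores a toe pinch, usually three to five minutes. Move it to the cold plate, wipe the scalp and inject straight through the skin, two fifths of the way from lambda to the eye and about 2 mm deep. Give 1 to 2 µL per side over a minute and wait 15 to 30 seconds before withdrawing. A dye crescent means you hit the ventricle, while a surface blob means you were shallow. Keep total cold time to about ten minutes.

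Rewarm at around 35 to 37 °C until pink and wriggling, rub with home bedding and return them together. Check milk spots a few hours later and next morning, and skip cage changes for several days. Empty stomachs or scattered pups need prompt fostering or a call to the vet, so find a nursing dam beforehand. Check expression in one brain at three weeks before committing to imaging.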